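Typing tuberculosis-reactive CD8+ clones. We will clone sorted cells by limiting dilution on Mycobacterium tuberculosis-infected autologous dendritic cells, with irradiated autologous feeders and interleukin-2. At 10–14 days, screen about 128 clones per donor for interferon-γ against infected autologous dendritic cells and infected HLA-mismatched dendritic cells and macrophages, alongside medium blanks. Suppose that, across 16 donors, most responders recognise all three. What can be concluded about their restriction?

Let's follow one clone. It meets infected dendritic cells, divides in interleukin-2 for nearly two weeks, then enters the screen. Could it still be secreting, or bring autologous presenting cells along? By then the original stimulus has waned and the irradiated feeders have largely died, and we would see substantial residual secretion in the medium blanks.

Next it meets foreign HLA. Some clones will be alloreactive, but we never selected for that, so chance recognition is unlikely to explain most responders across 16 donors.

Over the following hours it also encounters self ligands and cytokines such as interleukin-12 and interleukin-18, which medium blanks cannot control for. These could account for individual positives. To explain the majority, they would need to stimulate broadly, yet any clones responding only to autologous targets sit among the same infected mismatched cells and stay quiet. That argues against blanket activation, although clones differ in cytokine sensitivity.

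We can therefore provisionally classify most responders as donor-unrestricted, most likely using nonclassical presenting molecules, provided the mismatch covers HLA-A, -B and -C. Recognition of macrophages argues against CD1a, b and c, which they barely express, leaving MR1 and HLA-E as leading candidates. To assign individual clones, we should confirm infection dependence against uninfected targets, then block or delete the candidate molecules.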